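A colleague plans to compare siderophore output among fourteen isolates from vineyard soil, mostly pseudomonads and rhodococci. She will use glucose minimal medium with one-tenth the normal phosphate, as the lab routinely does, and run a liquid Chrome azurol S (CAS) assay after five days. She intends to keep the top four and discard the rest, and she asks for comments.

The most important change is to add a second carbon source. A pseudomonad that produces strongly on succinate can read negative on glucose, so she could discard her best strain. Succinate alone would shortchange other producers. She should run 20 mM glucose and 30 mM succinate in parallel, ideally with a third substrate, using inocula washed three times in saline and no added iron. Sampling on days 3 and 9 as well will help catch early and late peaks.

I would also restore phosphate to about 70 mM. The reduced level can cost Rhodococcus erythropolis B7g as much as two-thirds of its titer, and she should not assume her isolates are exempt. She can avoid interference by diluting supernatants and blanks fivefold in water, checking that diluted medium reads like water with reagent. Stable 630 nm readings give (blank − sample)/blank, which she should convert on a linear desferrioxamine B curve in matching medium and multiply by five.

I recommend choosing the four by best titer and discarding nothing on glucose results alone.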